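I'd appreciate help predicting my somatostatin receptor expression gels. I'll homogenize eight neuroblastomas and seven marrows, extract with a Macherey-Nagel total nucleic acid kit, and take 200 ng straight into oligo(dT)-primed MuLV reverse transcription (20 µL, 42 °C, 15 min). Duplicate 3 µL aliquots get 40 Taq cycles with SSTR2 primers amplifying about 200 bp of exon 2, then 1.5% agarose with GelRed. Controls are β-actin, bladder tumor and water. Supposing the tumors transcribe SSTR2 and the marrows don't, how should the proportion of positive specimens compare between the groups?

I'll follow what actually reaches the PCR tube. A total nucleic acid kit recovers genomic DNA along with RNA, and this extract goes into reverse transcription without DNase. Oligo(dT) selects what is reverse transcribed, but it removes nothing. Since both SSTR2 primers lie within exon 2, the gene and its cDNA will give the same 200 bp product.

Is there enough DNA to matter? Each PCR receives 3/20 of 200 ng, or 30 ng of extract. Even if only a tenth were DNA, I estimate roughly 900 gene copies, and 40 cycles can reveal a few tens. Nucleated marrow cells carry the gene whether or not they transcribe it, and amplification to plateau will blur differences in brightness.

The controls would not warn me. β-actin and bladder tumor should be positive, while water should stay blank because the DNA comes from the specimens. Reagent contamination is a much smaller concern, and the water would generally reveal it.

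I therefore expect essentially 100% positivity in both groups, eight of eight tumors and seven of seven marrows, despite the real difference in transcription. To see that difference, I would treat the extracts with DNase and run a control without reverse transcriptase for every specimen, ideally also using primers that span the exon 1 to exon 2 junction. The tumors should then stay positive and the marrows become negative.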